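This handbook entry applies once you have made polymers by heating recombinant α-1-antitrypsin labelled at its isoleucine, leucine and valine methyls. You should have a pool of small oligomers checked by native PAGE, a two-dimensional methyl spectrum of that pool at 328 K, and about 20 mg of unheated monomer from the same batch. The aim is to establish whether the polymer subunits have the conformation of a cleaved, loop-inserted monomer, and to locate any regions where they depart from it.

The usual way to make the cleaved monomer is with Glu-C, which escapes trapping and gives good yields. However, it cuts at P5–P4 and leaves the inserted strand four residues short. Two clusters of methyls near the base of sheet A shift by up to about 0.3 ppm, mimicking an interface or strain in the polymer. Neither high thermal stability nor a similar crystal structure excludes this.

1. Use bovine chymotrypsin for the reference. This choice matters most, because cleavage at P1–P1′ supplies the full strand.
2. Reserve plenty of monomer and run a pilot digest. Much of the protein becomes covalent complex, and enzyme activity varies.
3. Combine protease and antitrypsin at about 1:1.5 by moles, keeping antitrypsin in excess, and leave overnight at 37 °C. So much enzyme is needed because it becomes trapped.
4. Add an inhibitor cocktail covering serine proteases to prevent further digestion.
5. Separate by anion exchange in 20 mM Tris, pH 8.0, with a 0–1 M NaCl gradient. Pool by SDS-PAGE, excluding complex and intact monomer, which would add their own peaks. Mass spectrometry can verify the cut.
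6. Record in the polymer's buffer at 328 K, since shifts depend on conditions. Both species tolerate this temperature, and it sharpens polymer signals.
7. If assignments are needed, obtain them from the more plentiful Glu-C product near 321 K, where deuteration is unnecessary. Transfer peaks within 0.05 ppm in ¹H first, and allow larger moves only with structural justification.
8. Map Δδ = √[ΔδH² + (ΔδC/4)²] between the polymer and each available reference, watching valines 145, 173, 311 and 321. Differences seen only against the Glu-C product come from strand length.

Expect a close overlay with the chymotrypsin product. Support is strongest for small, mostly circular, heat-induced polymers, and a match establishes subunit conformation while constraining linkage only indirectly.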